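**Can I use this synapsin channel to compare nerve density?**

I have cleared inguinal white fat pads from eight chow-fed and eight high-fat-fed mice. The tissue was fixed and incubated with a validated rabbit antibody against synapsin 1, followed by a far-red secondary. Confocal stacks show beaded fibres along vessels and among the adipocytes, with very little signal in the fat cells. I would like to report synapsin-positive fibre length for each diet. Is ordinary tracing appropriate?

Your signal comes from an antibody bound to the tissue's own synapsin 1, and that settles it. Most nerves in this depot contain the protein, so ordinary tracing is appropriate.

The synapsin-related trouble in inguinal fat concerns the human promoter fragment, hSyn1, delivered in systemic AAV9. That construct can fail to label TH and CGRP axons, which is why EF1α is preferred for viral work. Reports on this are inconsistent, so anyone using a virus should verify coverage by co-staining. Your staining involves neither viral delivery nor a promoter fragment, and you can proceed as usual.

1. Inspect a control without primary antibody to establish autofluorescence and nonspecific secondary binding.
2. Check that staining reaches the middle of the tissue in both groups. If it fades with depth, restrict every sample to the same well-stained range.
3. Sample matching anatomical regions, using the lymph node as a landmark. Choose fields systematically, since innervation is uneven across the pad.
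4. Keep the acquisition settings and voxel size constant, and hide the diet labels from whoever does the analysis.
5. Segment the fibres with one rule for all stacks, then reduce them to centre lines. Compare a few with manual traces, because beaded staining can split one axon into fragments.
6. Divide the summed length by the imaged tissue volume. Also record adipocyte size and pad volume, since larger fat cells spread the same nerves over more space and can lower density without any axon loss.
7. Average the fields within each animal, and compare the diets with mice as the replicates. Give the difference and its confidence interval.

Call the outcome synapsin-positive fibre density, as you proposed. If you later want to know which fibres changed, add TH and CGRP staining, bearing in mind that TH occurs in some sensory axons as well as sympathetic ones.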